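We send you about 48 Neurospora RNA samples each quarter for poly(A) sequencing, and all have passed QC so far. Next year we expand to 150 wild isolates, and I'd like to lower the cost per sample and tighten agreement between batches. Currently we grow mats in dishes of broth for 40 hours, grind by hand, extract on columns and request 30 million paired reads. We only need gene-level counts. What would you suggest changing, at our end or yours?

The easiest saving is depth. For gene-level counts in Neurospora, about 10 million reads per sample is usually enough. Confirm that by subsampling an existing batch and checking that your genes of interest hold up.

Library preparation then becomes the main cost, so consider 3′ tag libraries at 3 to 5 million single reads. Pilot them on about 12 RNAs already sequenced, plus a few divergent isolates, because incomplete UTR annotation and polymorphism can distort counts. Stay with standard poly(A) libraries if you need direct comparison with earlier data or want coding variants. At our end, the aim would be one kit lot, with all libraries pooled across the same runs.

At yours, replace hand grinding with bead beating of frozen tissue and use plate-format columns or magnetic beads, checking RNA integrity on a few first. Since your QC is already good, culture variation is the bigger target. Standardize conidial inoculum, broth lot and volume, temperature, lighting and harvest time, as light and the clock affect many Neurospora genes. Wild isolates grow at different rates, and mats can keep growing after a nutrient runs out. Pilot a few fast and slow isolates, comparing spent and uninoculated broth for sugar and nitrogen (free amino acids in rich broth, ammonium and nitrate in Vogel's). Harvest earlier if the fastest are running low on either by 40 hours. Freeze broth from every dish so you can assay whichever nutrient goes first and regrow depleted cultures before paying for libraries.

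Grow three replicates per isolate in separate, randomized batches. Include one reference strain in every batch and one pooled RNA on every library plate to distinguish culture effects from library effects.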